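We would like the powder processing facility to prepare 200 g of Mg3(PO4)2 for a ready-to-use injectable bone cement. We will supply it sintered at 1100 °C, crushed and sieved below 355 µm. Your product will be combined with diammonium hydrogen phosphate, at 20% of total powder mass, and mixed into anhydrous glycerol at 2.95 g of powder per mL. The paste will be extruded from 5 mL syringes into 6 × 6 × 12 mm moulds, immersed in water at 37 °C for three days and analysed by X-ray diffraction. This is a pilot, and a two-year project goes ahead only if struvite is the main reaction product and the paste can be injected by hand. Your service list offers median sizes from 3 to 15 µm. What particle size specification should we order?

Our first instinct might be to order 3 µm, because magnesium phosphate sintered at 1100 °C reacts slowly and fine powders resist separating from the liquid in a syringe. Let's see whether this paste needs either advantage.

With typical densities of 2.75 g/mL for the magnesium phosphate and 1.62 for the ammonium salt, each millilitre of glycerol carries about 1.2 mL of powder, or 55% solids. That is a stiff paste, and very fine, agglomerated powder could make it stiffer. Viscous glycerol already resists being squeezed out between the grains, and no narrow needle is specified, so injection does not push us to the fine end.

Would coarser powder leave too much unreacted? We have about 9 mmol of magnesium phosphate and 4.5 mmol of ammonium salt per millilitre of glycerol, so there is only enough ammonium to turn a third of the magnesium into struvite. We should expect starting material in the diffraction pattern at any size. Since only the outer part of each grain needs to react, three days should be adequate even near 15 µm.

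Then we have to ask where the water comes from. Struvite is a hexahydrate, and making the possible 9 mmol takes almost 1 mL of water, roughly the whole volume of the glycerol. A conventional cement has its water from the start, but ours must wait for it to diffuse in. A very reactive powder could therefore precipitate its product while the pore liquid is still rich in glycerol, consuming water as fast as it arrives. Low water activity favours the monohydrate, dittmarite, and we cannot count on that converting to struvite within three days. Slower dissolution gives the water time to catch up. We cannot calculate the size at which the product would switch, but this risk bears directly on your criterion for continuing, and going coarser costs little. We should still retain some fines for packing and flow.

Let's order a median of about 12 µm, accepting 10 to 15 µm, with a broad distribution. I am fairly confident in choosing the coarse end, though less sure of the exact optimum. We should also grind and sieve the ammonium salt separately under dry conditions, so that large crystals do not jam the syringe.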